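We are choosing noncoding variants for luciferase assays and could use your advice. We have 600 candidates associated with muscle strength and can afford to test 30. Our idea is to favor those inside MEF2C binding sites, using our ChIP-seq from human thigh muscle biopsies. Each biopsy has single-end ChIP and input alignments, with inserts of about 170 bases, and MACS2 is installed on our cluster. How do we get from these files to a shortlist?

The standard route is to call peaks against the input and intersect them with your variants, but that trusts the input to make the list cleaner. It can instead enlarge it severalfold with regions that barely exceed their surroundings. This probably happens because MACS2 then estimates local background from the input, whose gaps can make ordinary ChIP coverage look enriched. Many of your 30 assays could go to unbound DNA.

Settle the peaks first. For every biopsy, run MACS2 with `--nomodel --extsize 170 -g 2.7e9 -q 0.05`, once including `-c` and once leaving it out. Pinning the length prevents a poor automatic estimate from distorting the result. Clear blacklisted regions from both outputs and see how their sizes and positions compare. Then try `-q 0.01` and `-g 2.45e9` in turn, noting which variants move in and out of peaks, as those overlaps are fragile.

Next comes the deciding check. Make three files, holding peaks found both ways, only with input, and only without it. Plot ChIP coverage across the summits and flanks for each, and count MEF2 motifs against matched random regions. Keep the files apart, or the strong sites will make everything look acceptable.

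Should the input's additions prove mostly featureless and short of motifs, work from the no-control peaks, after dropping any with a clear matching stack of input reads. Should the input mainly eliminate artifacts or reveal well-formed sites, work from the run that includes it. Either outcome is plausible, because the evidence on how often inputs mislead is slim.

Make sure recognized muscle targets such as CKM are still represented, and record the totals for all runs. Only then intersect the 600 variants. Give priority to those near clear summits that persist across settings and biopsies, and view each finalist in a genome browser before ordering constructs.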